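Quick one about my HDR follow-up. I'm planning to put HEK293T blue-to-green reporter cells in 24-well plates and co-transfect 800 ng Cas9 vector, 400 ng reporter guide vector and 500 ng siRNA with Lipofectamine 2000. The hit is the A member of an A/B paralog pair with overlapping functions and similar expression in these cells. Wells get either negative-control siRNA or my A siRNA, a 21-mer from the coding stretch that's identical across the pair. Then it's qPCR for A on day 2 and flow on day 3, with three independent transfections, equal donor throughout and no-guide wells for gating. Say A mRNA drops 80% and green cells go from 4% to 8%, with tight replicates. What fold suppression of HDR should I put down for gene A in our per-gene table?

Let's draw the two transcripts, A and B, and mark where the siRNA binds. Our 21-mer comes from a stretch that is identical in both, so each carries a perfect target site. They are expressed at similar levels, and the silencing machinery has no way to choose between them by that sequence. For us to credit A alone, B would have to escape knockdown or contribute almost nothing to repair. Local RNA structure might shift the efficiency somewhat, but with A down 80% we should expect B to fall substantially too, and qPCR for A won't show us that.

Now we add their overlapping functions. Losing A alone might do almost nothing because B covers for it, or A might account for part or all of the effect. Each case could give us the same rise from 4% to 8% when both are depleted, so this ambiguity is as large as the whole result.

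We could also worry about partial matches silencing unrelated transcripts. That is possible with any single siRNA, but it would take a chance hit strong enough to double HDR, which is much less likely than the perfect match we already know about.

So we shouldn't enter a fold value for A from this design. We can record a twofold increase in HDR with an siRNA targeting both A and B, with A's individual contribution undetermined. To fill in the per-gene table, let's use two independent A-specific siRNAs from divergent coding or UTR sequence, alongside B-specific and combined knockdowns at equal total siRNA, and measure both transcripts with paralog-specific primers. The number for A is then the green fraction after A-only knockdown divided by the control fraction, with B confirmed not to have dropped. If B compensates, that could be close to one.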